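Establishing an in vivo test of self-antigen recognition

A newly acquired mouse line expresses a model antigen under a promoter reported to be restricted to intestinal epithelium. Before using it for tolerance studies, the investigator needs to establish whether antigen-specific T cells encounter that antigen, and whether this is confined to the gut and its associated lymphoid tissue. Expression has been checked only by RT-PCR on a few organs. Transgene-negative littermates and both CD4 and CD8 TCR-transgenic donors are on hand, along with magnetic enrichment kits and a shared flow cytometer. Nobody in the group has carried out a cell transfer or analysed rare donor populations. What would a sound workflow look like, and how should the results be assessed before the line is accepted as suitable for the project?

Transfer dye-labelled naive TCR-transgenic cells into transgene-positive mice and negative littermates, and find where they first respond. Test CD4 and CD8 cells separately, with three to five recipients per group and an antigen-immunised littermate as a positive control. Practise injections first, and set gates using donor cells spiked into host cells.

Enrich congenically marked donors by negative selection, label with 5 µM CellTrace Violet in PBS for 20 minutes at 37°C, confirm staining, and inject 1 to 2 million intravenously. Collect mesenteric nodes, Peyer's patches, spleen and skin-draining nodes separately, assessing CD69 at about 18 hours and division at 48 to 72 hours. Gate live singlets, then T cells and the congenic marker, aiming for at least 500 donor events. An untransferred mouse defines background.

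Accept the line if responses reproducibly begin in gut-associated tissue and negative littermates remain undivided. Highly divided cells elsewhere at day three may simply have migrated, whereas early CD69 and first divisions there suggest wider presentation. FTY720, at 1 mg/kg daily starting a few hours after transfer, helps distinguish these by blocking egress.

A CD8-only response may reflect poor class II presentation. Before tolerance studies, also check thymic expression and deletion, ideally in a TCR-transgenic cross, since mature cell transfers won't reveal either. Monitor weight, because CD8 transfers can cause enteritis.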